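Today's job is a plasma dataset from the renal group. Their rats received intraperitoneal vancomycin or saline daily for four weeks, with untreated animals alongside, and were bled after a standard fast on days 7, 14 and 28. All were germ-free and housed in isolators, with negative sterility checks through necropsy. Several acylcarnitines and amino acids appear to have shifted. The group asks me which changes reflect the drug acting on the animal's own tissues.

The key step is to contrast vancomycin with injected saline, and I can read that contrast as a host response.

I would hesitate in conventionally housed rats. There, repeated injections can lower secondary bile acids and hippuric acid much as oral dosing does, possibly because some drug reaches intestinal bacteria through bile. These rats stayed germ-free to the end, however. Any drug entering their intestines had no bacteria to disturb, so I don't need fecal drug assays or community profiles to make the attribution.

I'll proceed normally. Each value gets divided by the concurrent untreated median and log10-transformed. I'll fit treatment and day as fixed effects with a random effect for rat, estimate drug minus saline, and control the false discovery rate across metabolites. Secondary bile acids should be essentially absent in every group, so I'll drop those below detection.

I'll also look at kidney injury markers, since renal damage is one host effect that could explain the shifts. My report will give fold changes and confidence intervals as host effects in germ-free rats.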